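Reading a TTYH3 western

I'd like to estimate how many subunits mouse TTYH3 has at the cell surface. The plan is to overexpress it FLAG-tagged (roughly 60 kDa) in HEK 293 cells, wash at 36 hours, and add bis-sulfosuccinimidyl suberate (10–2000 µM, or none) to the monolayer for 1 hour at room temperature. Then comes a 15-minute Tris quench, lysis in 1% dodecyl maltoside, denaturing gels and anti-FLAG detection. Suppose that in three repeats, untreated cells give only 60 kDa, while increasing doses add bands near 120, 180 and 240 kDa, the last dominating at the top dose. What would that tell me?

I first ask what this chemistry needs. Cross-linking ladders work best on purified, stable oligomers with accessible lysines close together across their interfaces. On intact cells, this membrane-impermeant reagent needs those amines outside. TTYH3 has a substantial extracellular domain, and efficient ladder formation would itself show that suitable sites are available. Because you quench before adding detergent, the links record neighbours in the membrane, whatever happens during extraction.

A cell surface lacks the purity of that classical sample, so I wonder whether the heavy bands could be TTYH3 joined to endogenous proteins. To mimic your pattern, partners would have to add about 60 kDa at each of three steps and be abundant enough to capture most of an overexpressed protein. Assorted neighbours should instead give irregular bands or a smear. Successive copies of TTYH3 are a much simpler explanation.

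The method also assumes that molecules are dilute enough not to be linked by chance, which overexpression and an hour's reaction could strain. But random encounters should give a tapering ladder that extends to larger species as the dose rises. They wouldn't readily make material pass through 120 and 180 kDa and accumulate at 240 kDa. Provided the gel resolves larger species and little signal is stuck in the well, that endpoint argues for a defined assembly. The untreated lane also shows that the bands aren't simply aggregates formed during sample preparation.

I'd take the result as good evidence that overexpressed mouse TTYH3 forms tetramers at the HEK 293 surface, with the 120 and 180 kDa bands most likely being incompletely linked tetramers. Band intensities wouldn't give the proportions of native oligomers, or tell me whether the tetramer is a pair of dimers, and any remaining monomer could include protein inside the cell. Four subunits is the estimate I'd report for these conditions.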